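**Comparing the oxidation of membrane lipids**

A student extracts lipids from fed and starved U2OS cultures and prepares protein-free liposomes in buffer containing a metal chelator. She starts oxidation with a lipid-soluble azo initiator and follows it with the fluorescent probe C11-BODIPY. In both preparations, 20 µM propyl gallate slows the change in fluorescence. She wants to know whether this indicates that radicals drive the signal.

Propyl gallate can mislead when live cells release superoxide and respond to H₂O₂, as is proposed for starvation-induced filopodia. By converting one into the other, it may amplify the response, making catalase the better test.

These liposomes contain neither oxidases nor signaling machinery. Their initiator generates peroxyl radicals, which propyl gallate traps, so the ordinary interpretation holds: inhibition supports radical-driven oxidation. Include a matched vehicle and subtract the rate of a blank lacking initiator. Then report the fraction inhibited as 1 − (treated rate / vehicle rate) for each lipid preparation.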